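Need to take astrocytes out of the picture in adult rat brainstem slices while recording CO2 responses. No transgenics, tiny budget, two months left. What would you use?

I'd use fluoroacetate, which is cheap, preferentially taken up by astrocytes and already used in brainstem chemoreception work. Start around 1 mM for 30 to 60 minutes, going toward 5 mM only if needed. It is extremely toxic and often restricted, so check approval and delivery today. Fluorocitrate at 50 to 100 µM is the alternative, but it usually comes as a barium salt, and you must precipitate the barium with sulfate because it blocks potassium channels involved in CO2 responses.

Both impair astrocyte metabolism and eventually harm neurons, so spend the first week finding a selective window. Check that neuronal resting potential and evoked spikes survive, and confirm astrocyte impairment by recording or imaging if you can. Adding 0.5 to 1 mM glutamine throughout helps sustain transmitter supply.

Compare CO2 responses before and during treatment, with time-matched untreated slices, and don't count on washout. Let the baseline settle first, because these poisons can initially depolarize astrocytes, acidify tissue and increase firing.

Since neither cleanly removes astrocytes, add a separate test of their signaling. In the retrotrapezoid region I'd block ATP receptors with 50 to 100 µM PPADS, which is also your fallback if the toxins are delayed. Agreement between the two supports an astrocyte contribution, although a surviving response won't prove that the neurons are intrinsically chemosensitive.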